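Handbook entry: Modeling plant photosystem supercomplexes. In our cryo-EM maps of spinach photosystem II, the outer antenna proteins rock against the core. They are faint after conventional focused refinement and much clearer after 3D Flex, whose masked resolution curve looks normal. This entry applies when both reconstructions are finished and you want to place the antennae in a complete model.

1. Plot both reconstructions' unmasked half-map Fourier shell correlations to Nyquist, because tight masks can conceal overfitted solvent noise.

2. Look for a high-frequency bump, plateau or rise found only with 3D Flex. If one appears, distrust detail from its onset onward and continue below.

3. Use the flexible map only to dock the antennae, filtered to their local resolution and well short of that onset, because coarse shapes remain useful.

4. Refine the whole model against the conventional focused map with reference restraints, so that suspect detail cannot pull on the atoms.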